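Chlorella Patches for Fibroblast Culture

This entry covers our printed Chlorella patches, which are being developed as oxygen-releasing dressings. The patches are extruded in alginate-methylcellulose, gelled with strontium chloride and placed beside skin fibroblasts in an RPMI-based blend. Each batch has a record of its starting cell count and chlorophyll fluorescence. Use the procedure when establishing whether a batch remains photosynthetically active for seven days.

1. Drain the strontium and immediately cover the patches with ammonium-free TRIS-phosphate algal medium. Direct entry into RPMI blends can cause delayed death in Scenedesmus, and Chlorella may share this weakness.
2. Leave them submerged for five minutes before changing to the blend, because merely rinsing gives little protection.
3. Reserve some unsoaked patches and some maintained in algal medium, because the benefit is unproven for Chlorella.
4. Compare greening and photosynthetic yield across these groups after one, four and seven days, because dying patches may look normal at first.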